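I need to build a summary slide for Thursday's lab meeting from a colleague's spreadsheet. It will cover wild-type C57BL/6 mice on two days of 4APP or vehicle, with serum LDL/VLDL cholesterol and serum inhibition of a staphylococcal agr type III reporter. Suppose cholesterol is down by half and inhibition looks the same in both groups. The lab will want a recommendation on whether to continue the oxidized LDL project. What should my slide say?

I could easily write "oxidized LDL depleted, no effect," but neither column measures that depletion. Total oxidized LDL is LDL concentration multiplied by oxidation per unit of LDL. With this strain and regimen, the halving of cholesterol comes with nearly twice the oxidation per unit of protein in isolated LDL. The total works out to roughly its starting value, so intact inhibition gives me no grounds for dropping the project.

I'll show cholesterol under "Drug acted" and the reporter under "Type III inhibition preserved." Beneath them I'll propose the missing comparison.

1. We obtain antioxidant-protected plasma from treated and vehicle mice, dosing new animals if none is stored.
2. We start with equal volumes and dilute them all alike into the linear range. Saturating the capture antibody would erase the concentration difference we need to see.
3. We capture apoB and detect its associated oxidized phospholipids with E06.
4. We plot signal per plasma volume as a fraction of vehicle. Signal divided by apoB describes individual particles and cannot stand in for this plot.
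5. We place cholesterol, also as a fraction of vehicle, next to it. If E06 has fallen clearly less, cholesterol has overstated our depletion.

Someone will ask whether this is sure to work. I can rely on the cholesterol drop, the greater oxidation of isolated LDL and the preserved type III activity in these mice. I can also say firmly that cholesterol alone doesn't prove oxidized LDL fell. The steady total, though, is an inference. Dilute LDL might oxidize more during isolation, concealing a real decrease that still leaves enough for full activity. And the plasma assay is the first criterion worth trying, without a validated threshold behind it.

My recommendation on Thursday will be to continue the project and make the plasma measurement our next experiment.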